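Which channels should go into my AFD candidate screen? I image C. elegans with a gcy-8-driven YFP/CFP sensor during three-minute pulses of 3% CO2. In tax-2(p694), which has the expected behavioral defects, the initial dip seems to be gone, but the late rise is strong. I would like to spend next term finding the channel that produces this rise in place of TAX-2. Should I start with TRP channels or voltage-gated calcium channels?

Hold off on both, because that rise is absent in the null tax-2(ot25). Your allele is a promoter deletion that enhances it, and behavioral defects don't establish complete loss of function in AFD. Why the alleles disagree is unresolved, though AFD-specific rescue would help test it.

Cross your sensor into ot25 and image it beside p694 before choosing a screening readout. Expect faint cells, since gcy-8 expression depends on tax-2. Keep and genotype the dim worms, use longer exposures, and run wild type at the same settings.

Calculate (Rf − R0)/R0 from YFP/CFP three times:

- For the dip, R0 covers 30–10 s before onset and Rf covers 10–30 s after it.
- For the rise, R0 covers the last 30 s before onset and Rf covers the pulse's last 30 s.
- For the spike, R0 covers 16–8 s before removal and Rf covers 8–16 s after it.

Make sure normal-sized changes would be detectable in the faint recordings. Neither allele removes the whole response, so build your screen around what survives in the null.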